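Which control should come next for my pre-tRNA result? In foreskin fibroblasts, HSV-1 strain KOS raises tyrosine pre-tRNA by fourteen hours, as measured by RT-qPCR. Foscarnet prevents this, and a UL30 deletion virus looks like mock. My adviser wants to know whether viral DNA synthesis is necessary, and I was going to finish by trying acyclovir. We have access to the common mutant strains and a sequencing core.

Total viral RNA depends heavily on template number, so expect a polymerase block to cut it by roughly an order of magnitude or more. Acyclovir would just repeat that combination of no replication and little RNA.

Spend the effort on an ICP4 mutant. It stalls earlier, yet its runaway immediate-early transcription can leave more RNA than your UL30 deletion does. Infect in parallel with mock, KOS and both existing blocks. If possible, include single ICP0, ICP22 and ICP27 mutants to test those regulators, and a strain expressing no immediate-early genes to test entry.

Measure pre-tRNA and genome copies throughout. Have the core spike equal amounts of total RNA ahead of ribodepletion, foscarnet samples included, after checking that rRNA holds constant. Viral abundance is one million times the ratio of viral to spike-in reads. Avoid library-size scaling, since these strains shut off the host unequally.

If pre-tRNA rises without ICP4 while genomes stay flat, confirm it by northern blot and tell your adviser that DNA synthesis is not essential. Treat RNA quantity as a hypothesis only, because the mutant could act through a route of its own.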